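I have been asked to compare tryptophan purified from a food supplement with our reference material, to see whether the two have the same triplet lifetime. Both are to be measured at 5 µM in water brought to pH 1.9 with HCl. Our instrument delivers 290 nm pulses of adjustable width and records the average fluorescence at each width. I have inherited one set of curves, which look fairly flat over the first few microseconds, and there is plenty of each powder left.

My first impulse is to fit those curves, but flat could mean that two processes cancel. Excitation makes tryptophan's carboxyl group more acidic, apparently turning dim cations into brighter zwitterions. With only HCl present, they revert slowly, so fluorescence climbs over about 0.5–10 µs, just when triplet formation should pull it down. My samples could agree while both answers were wrong.

I need faster proton exchange, so I will remake both in 40 mM HEPES. That means 0.477 g per 50 mL, titrated to pH 1.9 with HCl before topping up. HEPES feels odd this far below its buffering range, but it should make exchange about forty times faster.

I cannot rule out a leftover rise from one falling curve. I will therefore step from 0 to 40 mM at my highest irradiance and check that the shape settles. Then I can record several irradiances at 1% duty cycle, include deoxygenated portions, and fit each material globally with a triplet, a radical and a slower dark state, using the acid fluorescence lifetime.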